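How can something be plentiful and still go undetected?

Consider microglia, the brain's resident immune cells. In mixed rat cultures, the stain IB4 picks out the rounded ones, but those with branches can fade into the background. A tally of stained cells then falls short of the true population.

Or consider bacteria in cultures of parasitic worms. An endotoxin assay senses one component of certain bacterial envelopes. Mycoplasma are built without it, so they raise no alarm, and their effects on immune cells may be credited to worm vesicles. Both tests cover less than their users assume.

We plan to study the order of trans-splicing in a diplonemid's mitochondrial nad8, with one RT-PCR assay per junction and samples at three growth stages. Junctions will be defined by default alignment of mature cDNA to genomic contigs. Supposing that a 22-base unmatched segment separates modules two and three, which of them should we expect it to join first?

The junction map depends on another selective test, which may misassign whatever it cannot see.

| Test | Detects | Can miss |
|---|---|---|
| IB4 | Round microglia | Branched microglia |
| Endotoxin assay | Bacteria with lipopolysaccharide | Mycoplasma |
| Aligner | Unedited sequence | Heavily edited sequence |

Diplonemid module ends are often thick with A-to-I and C-to-U edits. The apparent mini-module may thus have been part of a neighbour all along, and its seeming attachment would really track editing. We cannot predict which neighbour.

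Before ordering primers, continue both alignments about 30 bases into their genomic flanks, in transcript orientation and without gaps. Count genomic A with cDNA G, and genomic C with cDNA T, as matches. If the segment fits, seek precursor reads linking it to both module body and unprocessed flank, redraw the boundary, and assay one junction there instead of two.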